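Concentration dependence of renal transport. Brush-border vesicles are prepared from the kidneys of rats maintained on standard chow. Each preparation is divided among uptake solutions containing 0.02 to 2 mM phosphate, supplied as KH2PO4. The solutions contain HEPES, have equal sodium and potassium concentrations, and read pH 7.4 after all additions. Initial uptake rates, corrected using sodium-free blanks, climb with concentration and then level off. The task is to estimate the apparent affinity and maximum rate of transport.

Simply adding a dihydrogen salt is the usual way to raise phosphate, and its flaw in feeding experiments is that it also acidifies the diet. Blending monobasic and dibasic salts removes that pH difference. Its importance for intestinal adaptation varies between reports and is best checked by feeding both formulations.

Here, phosphate varies only in the assay, where every finished solution has the same pH. Acidity therefore cannot explain the curve. Fit v = Vmax × C/(Km + C) to each preparation, where C is phosphate concentration, and report the estimates at pH 7.4.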